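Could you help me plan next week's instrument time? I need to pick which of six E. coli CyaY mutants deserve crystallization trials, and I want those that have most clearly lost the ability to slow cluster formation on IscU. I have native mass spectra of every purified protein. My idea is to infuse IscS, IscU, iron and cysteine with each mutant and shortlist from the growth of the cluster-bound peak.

Your shortlist depends on a control reaction brisk enough for slowing to show. Standard ammonium acetate already suppresses IscS-driven assembly and could blur the differences, so run everything anaerobically in 200 mM ammonium formate, pH 8.0. Spend the first day on circular dichroism, since formate is itself partly inhibitory. Measure initial assembly slopes in formate and in Tris/NaCl, without CyaY, with wild type and with each mutant. The control slopes reveal the buffer's penalty. Choose crystallization candidates from the MS kinetics only where their ranking also holds optically in both media.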